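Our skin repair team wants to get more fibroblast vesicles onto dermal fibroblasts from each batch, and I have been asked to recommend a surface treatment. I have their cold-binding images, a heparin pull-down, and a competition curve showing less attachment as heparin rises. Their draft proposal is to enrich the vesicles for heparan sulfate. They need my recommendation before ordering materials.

Enrichment could backfire. Despite heparin competition, heparan sulfate may impede docking, and taking it off either fibroblast vesicles or their recipients can roughly double attachment.

Before recommending anything, I will compare heparinase-treated and mock vesicles at equal particle counts, verifying removal, and test digested cells separately. Exposure will come from a digested pilot, with room for five times control, because clipping could hide our best treatment. If binding climbs, I will propose removal instead. This effect is not consistent across laboratories, so I must check our material, then assess uptake separately.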